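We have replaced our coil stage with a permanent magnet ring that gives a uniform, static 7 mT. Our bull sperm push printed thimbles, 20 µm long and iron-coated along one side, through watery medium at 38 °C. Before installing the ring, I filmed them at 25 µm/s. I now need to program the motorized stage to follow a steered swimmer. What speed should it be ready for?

Prepare for about 40 µm/s, which is 25 × 1.6, and leave headroom. A static field of 5–10 mT can increase the distance a capped sperm covers per beat while leaving frequency unchanged. Restraining the head's side-to-side swing probably alters the flagellar waveform, although that explanation is inferred. A stage limited to 25 µm/s would probably lose its target.

The factor rests on little evidence, so calibrate it for your thimbles and magnet.

1. Film swimmers with and without the ring for three seconds at about 500 frames per second.
2. Smooth positions over 0.1 seconds to get path speed, v.
3. Obtain beat frequency, f, from tail curvature, and compare f and v/f separately. Expect the gain in v/f.
4. Remove and replace the ring while watching one swimmer. Its speed should fall and recover.
5. Check that empty thimbles do not drift, since a stray gradient could pull them.

Set the final stage rate from progress along the steering direction, because guided paths can be helical.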